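A calibration quietly assumes that future cases will resemble past ones.

One molecular simulation model shrinks a term describing hydroxyl charge by a factor fitted to small alcohols. Applied to glucose, it weakens hydrogen bonds at each hydroxyl, repeating one error across the molecule.

Likewise, an intact RNA probe that is dark in solution can shine in a gel, probably because electrophoresis alters its quencher. Correcting bands with the solution value overcounts intact probe. Neither number survives its change of setting.

**Exercise**

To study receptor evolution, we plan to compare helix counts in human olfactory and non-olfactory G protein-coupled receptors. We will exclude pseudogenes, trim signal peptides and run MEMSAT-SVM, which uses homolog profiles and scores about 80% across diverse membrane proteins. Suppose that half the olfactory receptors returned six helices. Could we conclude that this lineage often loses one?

**Solution**

The inference needs an error rate from assorted proteins to hold among close relatives, where one mistake probably repeats, much as it does across glucose's hydroxyls. Like the probe's brightness, accuracy was established outside the setting of use. Allowing for only 20% error could turn a software failure into an evolutionary discovery.

So we could not. A good benchmark score, profiles and a textbook fold do not establish family accuracy. Findings differ among laboratories, so test several predictors on well-characterized receptors from both groups. Transfer experimental topology from homologs with over 40% identity, over 80% length coverage and all helices aligned. Use it to constrain a consensus, then compare surviving six-helix calls with curated annotations.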